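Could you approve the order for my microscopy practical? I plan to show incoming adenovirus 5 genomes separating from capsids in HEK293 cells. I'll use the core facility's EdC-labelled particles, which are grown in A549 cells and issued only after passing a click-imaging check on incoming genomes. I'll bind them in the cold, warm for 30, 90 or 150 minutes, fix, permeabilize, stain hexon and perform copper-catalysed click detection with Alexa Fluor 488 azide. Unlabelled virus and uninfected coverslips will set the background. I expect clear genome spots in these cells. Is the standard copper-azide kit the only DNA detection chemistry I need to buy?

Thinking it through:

The first issue is whether the genomes contain enough alkyne to detect. EdC incorporation depends on nucleoside metabolism in the producer cells, but these particles are made in A549 cells and have already passed a check on incoming genomes. How HEK293 cells handle free EdC is irrelevant, because the label arrives covalently built into the viral DNA.

Accessibility comes next. An intact capsid largely shields its DNA from click reagents, so some hexon spots at 30 minutes should lack a genome signal. That is part of the intended demonstration. By 90 and 150 minutes, many particles should have docked at nuclear pores and disassembled, exposing DNA to the small fluorescent azide without denaturation. HEK293 cells carry the adenovirus receptor and support efficient entry.

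These cells also express E1 proteins, raising the possibility that replication could confuse the picture. However, 150 minutes is well before viral DNA synthesis normally begins. Copper can damage fluorescent proteins and some epitopes, but no fluorescent protein is needed here, and hexon is stained before the click reaction. Nonspecific azide staining would show up on the unlabelled virus and uninfected coverslips.

An alternative chemistry would add nothing useful. EdC carries a terminal alkyne, which is exactly what copper-catalysed azide coupling detects, whereas the usual copper-free reagents need different labels. The remaining practical weakness is that HEK293 cells detach easily during cold incubations and repeated washes, so polylysine-coated coverslips are sensible for a class.

Clear genome spots are very likely, particularly at the two later times. The order can go ahead with the standard copper and Alexa Fluor 488 azide kit as its only DNA detection chemistry.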